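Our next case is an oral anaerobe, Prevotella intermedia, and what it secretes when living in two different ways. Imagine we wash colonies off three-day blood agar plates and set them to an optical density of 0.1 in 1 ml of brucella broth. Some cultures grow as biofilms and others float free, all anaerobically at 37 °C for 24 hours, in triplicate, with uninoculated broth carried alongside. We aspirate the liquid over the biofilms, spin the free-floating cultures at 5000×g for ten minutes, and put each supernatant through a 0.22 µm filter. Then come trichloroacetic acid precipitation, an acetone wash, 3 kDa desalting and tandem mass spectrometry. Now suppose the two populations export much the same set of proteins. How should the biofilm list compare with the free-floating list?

We would expect the two lists to look much alike, since the same exported proteins are going through the same precipitation and analysis.

We might wonder whether burst cells could spoil the comparison, because a 0.22 µm filter holds back bacteria but passes their spilled contents. To drive the lists far apart, however, lysis would have to be much heavier in one population. Neither aspiration nor spinning at 5000×g breaks these cells appreciably, and both cultures share an inoculum, a medium and just 24 hours of anaerobic growth. Some cells will die in each, perhaps not in equal numbers, but they will release mainly the same abundant proteins, such as elongation factor Tu and GroEL. We therefore would not call a protein secreted merely because it appears, but such additions should mostly lengthen both lists together.

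So the first expectation holds. After removing proteins found in the uninoculated broth, we should see largely overlapping lists, with mismatches mainly among faint proteins that also come and go between replicates.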